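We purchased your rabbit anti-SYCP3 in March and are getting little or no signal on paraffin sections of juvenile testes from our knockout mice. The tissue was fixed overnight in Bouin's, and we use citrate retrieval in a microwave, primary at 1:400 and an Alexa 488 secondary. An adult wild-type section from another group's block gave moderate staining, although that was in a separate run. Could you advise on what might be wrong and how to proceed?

We're sorry for the trouble. The likeliest cause is poor epitope recovery after overnight Bouin's fixation, although your knockouts may also have few SYCP3-positive cells. To distinguish these, stain the adult control, an identically fixed wild-type littermate and your knockout in one run, including a no-primary control.

- If only the adult stains, suspect fixation. After dewaxing, wash in 70% ethanol until the yellow clears, retrieve in Tris-EDTA, pH 9, for 20 minutes at 95 to 100°C, and cool for 30 minutes. Try the primary at 1:100 and 1:200 overnight at 4°C. Check age too, since spermatocytes appear around postnatal days 8 to 10 and are plentiful by day 14.
- If both wild types stain, the knockout result is probably real. DDX4 or TRA98 staining will show whether germ cells are missing or present without SYCP3.
- If all are weak, repeat with a fresh secondary. Should that fail, send us the lot number, storage details and images so we can investigate the antibody.

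Bouin's also causes strong green autofluorescence, so a far-red secondary or HRP/DAB detection should work better on your existing blocks. Use charged slides, as pH 9 retrieval can lift sections.

For future animals, fix one testis in 4% paraformaldehyde overnight at 4°C for immunofluorescence and keep Bouin's for histology.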